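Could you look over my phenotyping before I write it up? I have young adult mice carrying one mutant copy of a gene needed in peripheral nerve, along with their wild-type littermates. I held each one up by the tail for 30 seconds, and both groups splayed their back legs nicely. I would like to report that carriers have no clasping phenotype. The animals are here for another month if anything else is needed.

Film each mouse through one unbroken six-minute tail suspension before you write that sentence. Animals with mild neuropathy can look normal for the first couple of minutes and then slowly draw their legs inward, whereas most wild types remain splayed to the end. Get ethical approval for that duration, and stop if a mouse shows distress. With genotypes masked, measure the angle between the hindlimbs at 1–2 and 4–5 minutes, and compare carriers with littermates chiefly on the later angle. For now, your data support only "no clasping within 30 seconds".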